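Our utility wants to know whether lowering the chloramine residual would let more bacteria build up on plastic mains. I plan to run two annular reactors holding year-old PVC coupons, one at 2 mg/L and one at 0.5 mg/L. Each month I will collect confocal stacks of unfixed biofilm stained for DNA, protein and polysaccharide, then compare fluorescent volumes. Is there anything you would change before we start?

Yes, make cells and ATP per coupon area your main outcomes. Two reactors could have similar fluorescent volumes while carrying quite different populations. Thick biofilm on PVC can show hollow-looking clusters and a biovolume that fails to reflect high counts. That is known from a single chloraminated supply using SYTO9, Sypro Orange and ConA, so watch for it in yours.

1. Divide each coupon, reserving one piece for imaging, with side views of the largest clusters.
2. Give the second piece 3 minutes of sonication in 50 mL of filtered, dechlorinated tap water, followed by scraping and a 10 mL rinse.
3. Sonicate the scraper in 5 mL for 1 minute and combine everything.
4. Run flow cytometry for total and intact cells, and assay intracellular ATP. Multiply each concentration by 65 mL and divide by the area scraped.

Dark centres might be unstained material, cavities or an effect of light loss, and you can compare the reactors without settling that. Advise the utility from the counts and ATP, and use the stacks to describe structure.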